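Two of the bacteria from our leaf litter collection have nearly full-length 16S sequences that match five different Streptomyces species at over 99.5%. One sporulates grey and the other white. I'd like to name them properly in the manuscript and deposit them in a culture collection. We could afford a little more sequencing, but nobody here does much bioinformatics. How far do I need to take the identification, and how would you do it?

I'd sequence both genomes. 16S can't separate closely related Streptomyces, and spore colour won't settle it either. "Streptomyces sp." plus a strain code is acceptable for most papers and collections, but a species name needs comparison with type strains. Genomes usually cost one to a few hundred dollars each, and the analysis runs in a browser.

Streak each isolate to purity twice and freeze spores in 20% glycerol at minus 80 °C. Grow them in tryptic soy broth for two or three days at 28 °C, then send pellets to a provider offering extraction and assembly, mentioning the high GC content. Illumina paired 150 base reads at 50 to 100 times coverage are enough. Add long reads if you also want intact biosynthetic gene clusters. Expect roughly 7 to 11 Mb, and ask for a quality report showing over 95% completeness and under 5% contamination.

Upload both assemblies to TYGS, the free Type (Strain) Genome Server, which returns the closest type strains, a tree and digital DNA-DNA hybridisation values. A d4 value of 70% or more supports assignment to that species. Confirm it in JSpeciesWS, where the average nucleotide identity boundary is about 95 to 96%, treating results near it cautiously. Compare your isolates with each other too, since they could be one species despite their colours. Check current names in LPSN, and that all five candidates have type strain genomes.

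If nothing matches, publish as Streptomyces sp. and note the possible novelty. Formally describing a species is a separate project, requiring phenotypic work and deposits in two countries. The fallback is Sanger sequencing of atpD, gyrB, recA, rpoB and trpB, though that often costs as much for a weaker answer.

Contact a collection such as DSMZ or NCIMB now, because accession can take months and they'll want collection details and any permit or Nagoya paperwork. Use identical strain codes there, in GenBank and in the manuscript.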